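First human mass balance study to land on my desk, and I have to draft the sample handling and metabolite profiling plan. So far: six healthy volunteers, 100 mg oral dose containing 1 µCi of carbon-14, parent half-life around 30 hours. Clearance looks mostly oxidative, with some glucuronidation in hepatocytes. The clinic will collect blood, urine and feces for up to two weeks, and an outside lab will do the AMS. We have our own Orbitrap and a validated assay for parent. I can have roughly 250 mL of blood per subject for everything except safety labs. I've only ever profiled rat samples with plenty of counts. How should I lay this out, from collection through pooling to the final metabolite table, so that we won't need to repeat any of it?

Build the plan around one fractionation method, with AMS for quantity and your Orbitrap for identity. Rehearse it on existing samples, aiming for 90% extraction and column recovery, and agree detection limits and contamination controls with the AMS lab. Keep everything away from your rat radiolabel areas.

Draw 10 mL predose and at 0.5, 1, 2, 4, 8, 12, 24, 48, 72, 96, 120, 168, 240 and 336 hours. That leaves 100 mL for larger profiling draws and whole blood counts. Chill, spin promptly and store separate aliquots for total carbon-14, parent, profiling and an untouched reserve at −70 °C, acidifying a portion if acyl glucuronides are plausible.

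Collect and weigh all excreta, including predose blanks, in daily intervals, splitting the first day's urine. Release subjects at 90% recovery or below 1% daily on two consecutive days, and allow follow-up collections. Arrange rapid counting to support this.

Pool only after seeing total radioactivity. Make time-weighted plasma pools per subject covering at least 80% of its AUC, then combine equal portions, keeping the remainder. Add a late sample for persistent metabolites. Pool excreta proportionally by weight to cover 90% of each route's radioactivity.

Lengthy AMS workup can convert an unstable metabolite into another, such as N-hydroxymethyl into N-desmethyl, without lowering recovery. So before finalizing the metabolite list, run reserve plasma on the Orbitrap promptly after one cold precipitation without evaporation, alongside the processed extract. Report anything found only in the reserve as circulating but unquantified, and flag its breakdown product as possibly overestimated.

Tabulate each metabolite as percent of plasma radioactivity AUC and percent of dose in urine and feces, showing unextracted and unassigned material. Identify anything near or above 10% in plasma and over 80% of excreted radioactivity, and cross-check parent against your validated assay.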